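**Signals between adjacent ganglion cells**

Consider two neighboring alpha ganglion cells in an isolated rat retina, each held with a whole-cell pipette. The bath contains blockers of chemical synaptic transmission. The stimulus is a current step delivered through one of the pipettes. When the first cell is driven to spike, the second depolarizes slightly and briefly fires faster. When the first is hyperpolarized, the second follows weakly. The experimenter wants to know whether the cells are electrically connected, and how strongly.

Most people would begin by dividing the second cell's voltage change by the first cell's and treating the ratio as a measure of coupling. Here that is the right choice.

A brief increase in firing becomes ambiguous when it follows a shock to the whole optic nerve. Such massed stimulation may change the excitability of the recorded cell, and the increase can persist with gap junctions blocked. In this experiment, however, current enters a single cell through its pipette. The nerve is never shocked, so the ordinary procedure applies.

1. Balance the bridge on both amplifiers, and hold both cells at similar potentials below spike threshold.

2. Inject 500 ms steps of −50, −100, −150 and −200 pA into cell 1, allowing full recovery between them. Negative steps keep spikes out of the measurement.

3. Average about 20 sweeps at each amplitude, since the neighbor's response may be a millivolt or less.

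4. Measure the steady voltage change from baseline in each cell over the same window, near the end of the step.

5. Plot ΔV₂ against ΔV₁ and fit the linear range. The slope is the coupling coefficient, k₁₂ = ΔV₂/ΔV₁.

6. Inject into cell 2 and repeat to obtain k₂₁. Calculate each cell's input resistance as its own voltage change divided by the current injected into it. Unequal resistances can produce unequal coefficients even across a symmetric junction.

7. Finally, withdraw one pipette and repeat a step, which is the routine check for crosstalk between channels.

Report both coefficients with the input resistances. Transfer of sustained hyperpolarization in both directions, with chemical transmission blocked, is standard evidence of an electrical connection, whether direct or through an intervening coupled cell. The neighbor's extra spikes can reasonably be attributed to current arriving by that route.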